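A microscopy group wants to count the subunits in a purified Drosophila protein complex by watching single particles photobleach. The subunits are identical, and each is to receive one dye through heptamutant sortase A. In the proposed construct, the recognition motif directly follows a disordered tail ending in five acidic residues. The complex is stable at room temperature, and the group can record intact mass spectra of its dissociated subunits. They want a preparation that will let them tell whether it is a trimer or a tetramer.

Insert one glycine between the acidic tail and the motif, and measure the labeled fraction before counting any bleaching steps. The reason follows from how a step arises.

A subunit gives a step only if it carries a dye. If each of n subunits is labeled independently with probability p, the fully labeled fraction is pⁿ. For a tetramer, p = 0.5 makes that fraction one in sixteen, while p = 0.9 makes it about two thirds. Poor ligation can therefore make tetramers look smaller.

In turn, p depends on how readily sortase processes the motif. Disorder makes the motif accessible, yet an adjoining acidic cluster can still slow the reaction, perhaps by hindering the motif's leucine from entering the enzyme's hydrophobic pocket. That explanation is unproven and the evidence is limited, so the procedure pairs a spacer with a direct check.

1. Examine about five residues ahead of the motif. Because these are acidic, add the glycine there, while retaining the usual glycine after the motif. Reserve a ten-residue glycine-serine spacer for cases where speed outweighs native sequence.
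2. Follow a small room-temperature reaction at 30-minute intervals for four hours. High conversion should take hours with the short spacer and nearer half an hour with the long one.
3. Supply the actual dye peptide at the planned concentration, since those expectations assume a 200-fold excess of triglycine and less partner may give less product.
4. Each subunit ends up as product, remaining substrate or hydrolyzed protein. With deconvoluted mass peak areas P, S and H, each including its solvent adducts, it follows that p is approximately P / (P + S + H). End the reaction when this levels off.
5. Compare the labeled complex with native material by spectroscopy or an activity assay.

Finally, compare the step counts with binomial predictions for three and four subunits, allowing for invisible unlabeled particles and for dyes that are already dark.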